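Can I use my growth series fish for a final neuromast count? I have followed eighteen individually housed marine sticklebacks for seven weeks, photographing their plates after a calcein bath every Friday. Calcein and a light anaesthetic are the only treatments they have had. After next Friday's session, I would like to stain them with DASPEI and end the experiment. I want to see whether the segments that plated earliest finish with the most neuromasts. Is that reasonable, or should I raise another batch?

Yes, use the fish you have. Separate animals are advisable when you want neuromast counts at several ages, because giving the same stickleback DASPEI again and again is reported to spoil the labelling, and unlabelled organs look absent. Your fish have had no dye except calcein, so this will be their first DASPEI exposure. Weekly calcein works for about two months and can be combined with it.

Do the last calcein session as usual. One or two days later, give 0.025% DASPEI for 15 minutes, rinse and image under light anaesthesia. Try FITC and Texas Red filters, confirming on a spare fish that you can distinguish the structures. Then compare each segment's neuromast count with the week its plate appeared, allowing for body position and for segments sharing a fish. You will get an association, which won't establish cause or date the neuromasts.

Should you later want repeated counts, bear in mind that the warning is unquantified and labs' experiences conflict. Check it yourself against stage-matched siblings stained for the first time at every planned session.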